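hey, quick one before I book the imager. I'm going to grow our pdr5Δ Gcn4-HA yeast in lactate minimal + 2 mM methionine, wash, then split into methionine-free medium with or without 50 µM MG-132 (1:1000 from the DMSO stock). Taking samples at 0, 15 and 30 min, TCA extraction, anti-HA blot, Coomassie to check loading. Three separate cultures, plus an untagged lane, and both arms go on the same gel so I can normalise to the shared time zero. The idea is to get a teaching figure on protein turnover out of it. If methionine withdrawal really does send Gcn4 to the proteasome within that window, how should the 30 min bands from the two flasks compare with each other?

Following the Gcn4 through, both flasks start with the same pool, and after the wash each band reflects new synthesis minus degradation. If your strain were a methionine auxotroph, withdrawal could boost GCN4 translation and obscure the fall, so glance at the genotype. In a prototroph that is much less of a concern, and either way both flasks undergo the same shift, so blocking degradation should leave more protein.

The inhibitor then has to get in and stay in, which is what pdr5Δ helps with, and 50 µM is a normal working dose. Some Gcn4 may be lost while it takes effect, and inhibition won't be complete. It also brings 0.1% DMSO into one flask. For that to explain the result, the solvent would have to substantially stabilise or induce Gcn4 within half an hour, which is unlikely at such a low concentration. I'd add the same volume to the other flask because it costs nothing, but I wouldn't expect it to change the picture.

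Gcn4 that escapes destruction can remain ubiquitinated and run above the main band, or be phosphorylated and run slightly slower. That could make you underestimate the rescue, but nearly all the spared protein would have to leave the main band to hide it. Deubiquitinating enzymes keep stripping chains in living cells, so a good share should stay near the usual size. TCA then stops proteolysis quickly and collects nuclear and cytoplasmic protein alike, while your untagged lane identifies background bands.

So at 30 minutes the MG-132 band should be clearly stronger than the untreated one. Relative to the shared time zero, expect the untreated band to have faded substantially and the MG-132 band to stay much closer to its starting intensity, possibly above it because synthesis continues. Go ahead and book the imager, and keep the upper part of the blot in view in case there is a ubiquitin smear.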